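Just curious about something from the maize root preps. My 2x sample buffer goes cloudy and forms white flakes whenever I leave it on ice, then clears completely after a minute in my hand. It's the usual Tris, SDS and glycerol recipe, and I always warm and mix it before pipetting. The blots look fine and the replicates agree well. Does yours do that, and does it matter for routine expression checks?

That's normal for this recipe, and it doesn't matter for your expression checks. SDS comes out of solution in the cold and redissolves on warming. Since it clears completely and you mix before pipetting, every sample gets the right concentration.

You can skip the hand warming by keeping the buffer at room temperature, adding any DTT or mercaptoethanol just before use.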